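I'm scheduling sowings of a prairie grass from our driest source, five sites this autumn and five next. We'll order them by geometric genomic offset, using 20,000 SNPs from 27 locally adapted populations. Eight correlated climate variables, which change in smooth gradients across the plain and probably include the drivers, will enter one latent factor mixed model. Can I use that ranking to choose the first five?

Having many related predictors and few populations makes me pause, since a model may divide their shared effects erratically. In patchy landscapes, this probably explains why joint fits can order sites worse than environmental distance does, and there I would stack coefficients from single-variable fits.

Your climate changes smoothly across the region, however. The evidence is from simulation, but under that condition joint fitting ranks sites well even with correlated variables and a sample like yours.

Keep your model and your schedule. Put populations and sowing sites on the same standardized scale, take the number of latent factors from a genetic PCA, and compute offsets from all SNPs passing your filters. Sow the five lowest-offset sites this autumn and the others next year.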